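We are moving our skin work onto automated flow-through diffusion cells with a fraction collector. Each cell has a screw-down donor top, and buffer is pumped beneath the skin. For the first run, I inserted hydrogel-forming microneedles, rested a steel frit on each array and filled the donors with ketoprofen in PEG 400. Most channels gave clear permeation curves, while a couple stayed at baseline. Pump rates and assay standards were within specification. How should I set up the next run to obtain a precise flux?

Flat traces beside normal ones can arise when needles leave the skin before they hydrate. The hydrogel takes its water from tissue and stays almost unswollen in PEG 400, so a lifted array offers the drug no route. A resting frit permits this whether the receiver is static or flowing.

Use the screw-down top to secure the array. Put a spacer ring, initially 0.5 mm thick, on the skin to provide expansion space. With dental wax underneath, press the array into the central opening for 30 seconds. Transfer the skin to the cell, add a rigid perforated steel disc spanning the ring, and tighten the donor onto that disc. Fill and seal the donor once the stack is secure. Collect the first fraction by 15 minutes and include channels without needles.

The approach comes from limited Franz cell work, so test the fit and seal in your hardware. Before calculating flux, check each channel for swollen, embedded needles and a full pattern of holes on methylene blue staining.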